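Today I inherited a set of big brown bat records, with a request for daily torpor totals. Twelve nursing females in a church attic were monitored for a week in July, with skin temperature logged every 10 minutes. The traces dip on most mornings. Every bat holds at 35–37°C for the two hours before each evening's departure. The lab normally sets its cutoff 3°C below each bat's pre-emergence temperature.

A pre-emergence reference hides torpor when bats still read cold as they leave, which can happen at cool sites. The cutoff then sinks along with the reference. These females all show a steady 35–37°C plateau before every departure, so the reference does represent a warm animal and I have no reason to replace it.

I'll follow the lab's usual practice: subtract 3°C from each bat's pre-emergence temperature, identify runs of at least two readings beneath that value, and total the minutes for each day.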